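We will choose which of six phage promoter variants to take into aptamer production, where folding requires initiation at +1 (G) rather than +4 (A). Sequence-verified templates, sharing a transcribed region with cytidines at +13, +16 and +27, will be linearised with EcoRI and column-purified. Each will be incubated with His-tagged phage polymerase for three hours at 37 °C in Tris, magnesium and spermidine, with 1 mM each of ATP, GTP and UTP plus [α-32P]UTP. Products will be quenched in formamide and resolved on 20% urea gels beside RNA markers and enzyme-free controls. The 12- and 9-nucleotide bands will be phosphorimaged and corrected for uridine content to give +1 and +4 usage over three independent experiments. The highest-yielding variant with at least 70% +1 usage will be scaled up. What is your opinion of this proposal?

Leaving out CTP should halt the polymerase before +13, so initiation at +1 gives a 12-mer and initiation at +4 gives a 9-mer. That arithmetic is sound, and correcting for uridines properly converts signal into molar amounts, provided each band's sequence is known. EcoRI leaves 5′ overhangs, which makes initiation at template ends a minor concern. But if trace CTP or misincorporation carries the polymerase past +13, where does it stop next? It halts before +16, giving 15 nucleotides from +1 and exactly 12 from +4. The two stops are three bases apart, just like the two starts, so unwanted +4 RNA would land in the band scored as correct initiation.

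Length would be a safe guide if the spacings differed, because leaked products would then form separate bands. The overlap should also matter less in brief reactions with very pure nucleotides. Here, three hours with 1 mM nucleotides gives a stalled enzyme ample opportunity to get through. The size of the leak is unknown, so a variant could pass 70% without deserving to.

I would add one measurement before choosing. For each variant, run an otherwise identical reaction labelled with [γ-32P]ATP, without phosphatase treatment and beside an inactive-polymerase control. Only RNA beginning with A retains that label, so a labelled 12-mer reveals readthrough from +4. Multiply that lane's 12-mer to 9-mer ratio by the uridine-corrected amount of body-labelled 9-mer to obtain the amount of readthrough RNA. Subtract its signal from the 12-nucleotide band, allowing for its own uridine content, and credit it to +4. A lane too faint to show the 9-mer clearly proves nothing. Apply the 70% threshold only to the corrected shares.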